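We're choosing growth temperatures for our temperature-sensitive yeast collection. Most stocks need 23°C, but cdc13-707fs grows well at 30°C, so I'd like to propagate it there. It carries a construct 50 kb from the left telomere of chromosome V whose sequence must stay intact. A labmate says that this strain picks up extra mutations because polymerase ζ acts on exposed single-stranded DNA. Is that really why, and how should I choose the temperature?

Yes, that explanation is established for this allele at 30°C. Poor capping leaves long stretches single-stranded, and the extra mutations there depend on polymerase ζ (Rev3). Good growth is no protection. The zone extends about 70 kb along your arm, so expect around four times the wild-type rate at your construct's position.

The gradient is not established at 23°C, so choose by measurement:

1. Thaw mutant and wild type, each with native CAN1, and grow them on YPD for five days at 23°C. Then raise single colonies at each candidate temperature.
2. Plate dilutions of at least twelve colonies per strain and temperature on YPD and on arginine drop-out medium with 60 mg/L canavanine. Incubate at 23°C.
3. Calculate rates from μ = f/ln(Nμ), where f is the resistant fraction and N is cells per colony. Compare medians and their 95% confidence intervals.
4. Before calling either temperature safe for the construct, repeat the comparison with the only CAN1 at 50 kb.

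Propagate at a temperature where those rates match. If neither qualifies, try a site just beyond 90 kb, and move the construct there once its reporter rate equals wild type.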